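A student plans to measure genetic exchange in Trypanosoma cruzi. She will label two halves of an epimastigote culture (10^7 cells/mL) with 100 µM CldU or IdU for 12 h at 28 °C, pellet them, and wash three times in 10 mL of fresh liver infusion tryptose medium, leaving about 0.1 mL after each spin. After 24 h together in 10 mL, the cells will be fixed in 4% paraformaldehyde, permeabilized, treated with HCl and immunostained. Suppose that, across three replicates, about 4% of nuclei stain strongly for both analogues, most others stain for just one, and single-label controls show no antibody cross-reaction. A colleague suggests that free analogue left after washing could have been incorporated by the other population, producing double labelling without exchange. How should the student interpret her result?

Let's imagine that the 4% turned out not to be exchange, and work backwards. The single-label controls clear the antibodies, but those cells never meet the other population, so we need something that happens only in the mixture.

The colleague's carryover is one such step, and we can put numbers on it. Each wash dilutes 0.1 mL into 10 mL, about a hundredfold. Starting at 100 µM, we reach 1 µM, then 10 nM, then 0.1 nM, and the final resuspension brings us to roughly 1 pM. That is a hundred million times below the labelling concentration. If we have around 10^8 cells, it amounts to about 60 molecules per cell, against tens of millions of thymidine positions in each nucleus. Even washing a thousand times worse could not give strong staining.

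What about analogue held inside cells, which washing would miss, or released from dead ones? Soluble nucleotide pools are small compared with the DNA, and anything released is diluted into 10 mL of rich medium containing competing nucleosides. It would also be available to every replicating cell, so we would expect a faint second signal across much of the population. We instead see a small, strongly double-labelled group among mostly single-labelled cells.

We could also be fooled by two differently labelled cells lying on top of each other, since epimastigotes do cluster. However, she is scoring nuclei, and having one in twenty-five superimposed closely enough to look like a single nucleus is unlikely on a reasonably spread slide. Optical sections through some of the positives would show this readily.

She can therefore set carryover aside and read the result as evidence of genetic exchange, with about 4% of nuclei containing DNA from both populations. That figure misses exchanges between cells carrying the same label, and it does not by itself tell us how many recipients go on to form stable hybrids.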